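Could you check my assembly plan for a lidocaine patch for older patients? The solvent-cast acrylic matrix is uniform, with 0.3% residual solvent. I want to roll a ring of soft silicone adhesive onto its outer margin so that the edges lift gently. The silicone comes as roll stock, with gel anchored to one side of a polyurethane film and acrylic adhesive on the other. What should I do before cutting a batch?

Go ahead and laminate it. Silicone tends to stay behind on skin when an already cured gel is pressed straight against an acrylic matrix, and that construction calls for curing liquid silicone on the matrix instead. Your gel is already anchored to a film with acrylic adhesive on its reverse. The joint you are making is therefore acrylic to acrylic, and ordinary pressure should serve.

Die-cut the windows in the roll stock with its liners in place. Lay the matrix flat, expose the stock's acrylic side and roll it down from one edge, avoiding bubbles. Check the supplier's drawing first so that the gel ends up facing the patient. Cover the exposed center with release liner, let the bond build overnight and cut the outlines.

Apply several patches to a test surface, remove them and confirm that each ring comes away with its patch. Finally, measure lidocaine content and release on the finished assembly, because the ring reduces the exposed area. Repeat the removal check after storage.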